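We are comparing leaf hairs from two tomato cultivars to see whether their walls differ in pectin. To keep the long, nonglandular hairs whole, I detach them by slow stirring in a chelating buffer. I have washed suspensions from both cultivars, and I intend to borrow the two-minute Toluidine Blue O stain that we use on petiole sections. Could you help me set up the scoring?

Establish the staining time before you score anything. Arabidopsis trichomes collected by gentle stirring mostly stay pale after five minutes but are colored by an hour, probably because intact walls slow the dye. If tomato behaves similarly, two minutes could rank your cultivars by fragility. The Arabidopsis timing may not transfer, so measure your own.

1. For each cultivar, prepare four tubes containing 20 µL of hairs in phosphate-buffered saline and 20 µL of 0.02% (w/v) aqueous dye.
2. Keep them dark, and mount one each at 5, 30, 60 and 120 minutes. Classify the hairs under bright field as pinkish purple, faint or clear.
3. Adopt a single time at which the purple share has leveled off in both cultivars, going longer if either is still rising.
4. Check the dye on a bead-vortexed portion, and test a further portion with Ruthenium Red.

Red hairs beside a pale Toluidine Blue O sample mean that pectin is present and the stain needs adjusting. Weak results from both Ruthenium Red and the extended stain justify measuring pectin chemically.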